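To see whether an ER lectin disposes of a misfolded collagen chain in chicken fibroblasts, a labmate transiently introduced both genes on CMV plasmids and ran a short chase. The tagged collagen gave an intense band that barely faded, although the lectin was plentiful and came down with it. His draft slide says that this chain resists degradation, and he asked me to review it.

The slide is premature, because so much collagen may have swamped the cells' own disposal machinery, which extra lectin cannot replace. He should express the collagen from a weaker promoter, such as SFFV U3, after checking its strength in these cells. Holding lectin and total DNA steady, he should reduce collagen expression until the fraction surviving the chase stops falling, while keeping the band measurable. Lectin tuning comes afterwards. This explanation is extrapolated from one HeLa system, so the dose series is his test of whether it applies.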